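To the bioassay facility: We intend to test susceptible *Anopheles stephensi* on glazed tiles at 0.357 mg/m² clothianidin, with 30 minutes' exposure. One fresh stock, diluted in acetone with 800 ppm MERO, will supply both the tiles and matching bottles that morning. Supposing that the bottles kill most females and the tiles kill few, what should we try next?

Degraded insecticide is the usual suspect, but the same stock killing in bottles would clear it.

Consider instead that you are changing the test format for a compound that needs a booster. The two may work well together in one setting and poorly in another, despite identical dosing. Unlike insecticides in acetone alone, those needing MERO are roughly 10 to 200 times less effective on tiles. Survival would therefore reflect the assay, and you could needlessly discard a good colony. The explanation is still open, and neither glass tiles nor a dispersant closes the gap.

Raise MERO to 2000 ppm first, checking that it is harmless alone, because its concentration matters much more on tiles than in bottles. Even then, expect most females to survive your present dose. Hold that diluent constant and run fivefold dilutions from 500 to about 0.006 mg/m², drying for one hour and scoring at 24 hours. Look for an LC50 around 1 mg/m², treating that as a loose guide, then add nearby doses and confirm that independently coated batches reach nearly 100% kill.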